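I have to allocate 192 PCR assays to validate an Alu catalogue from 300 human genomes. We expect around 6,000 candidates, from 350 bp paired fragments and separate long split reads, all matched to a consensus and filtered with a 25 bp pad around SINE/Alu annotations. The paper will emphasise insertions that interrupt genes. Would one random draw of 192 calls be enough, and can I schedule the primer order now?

Before choosing a sample, I should ask what goes into the list. One family label and one short distance are supposed to remove all echoes of existing sequence. Yet echoes also come from a family's relatives, and they travel as far as the measurement spans. A random sample will reveal a common error but can easily miss a rare one.

My common error will be ordinary pairs with one end in a reference Alu, implying insertions well beyond 25 bp. My rare one will be 7SL RNA loci, ancestral to Alu and classed separately as srpRNA. These might be only one call in two hundred, yet badly distort our short list of disrupted genes. I'd waste assays on the first error and perhaps publish the second.

Primers must therefore wait for refiltering. I'll remove all candidates within 200 bp of 7SLRNA annotations. Pair-only calls must lie more than one measured fragment length from reference Alus and have two supporting fragments on each side. Calls with uniquely anchored long split reads can bypass the wide Alu mask. Then I'll reserve assays for the gene-interrupting candidates, and divide the rest between random draws from each method.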